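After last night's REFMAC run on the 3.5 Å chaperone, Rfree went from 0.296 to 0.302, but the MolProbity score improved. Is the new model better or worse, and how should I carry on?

The new model is probably slightly better, and I would keep it. A rise of 0.006 is weak evidence at 3.5 Å, where the test set is usually small, and better geometry is worth that much provided the map fit holds up.

1. Confirm that both runs used the same free set, resolution limits and TLS treatment, otherwise the numbers aren't comparable.
2. Look at Rwork. If it rose too and the gap narrowed, you are probably overfitting less. If it fell while Rfree rose, add restraints as in step 5. Automatic weighting usually does best, so keep matrix weights of 0.005, 0.01 and 0.02 as a fallback.
3. See which part of the MolProbity score improved. Fewer clashes often come from riding hydrogens or stronger contact restraints, while better Ramachandran and rotamer figures are most convincing if you weren't restraining them. At this resolution in REFMAC, hydrogens can raise Rfree by about as much as you saw, so if they were on, rerun with MAKE HYDR NO and compare.
4. Compare the models in Coot where they moved most, and restore any stretch that has left good density.
5. Continue for 30 to 40 cycles with jelly-body restraints at sigma 0.02, local NCS if present, and one TLS group per domain. Leave hydrogens out unless the drop in clashes justifies them. If there is a good high-resolution homologue, first run 40 cycles with ProSMART restraints alone, then let jelly-body relax the model into the data.

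If Rfree levels off, get on with rebuilding, using a sharpened map to help with side chains. If it keeps climbing, say beyond 0.31, return to the earlier model and introduce the changes one at a time. PDB-REDO is a useful second opinion on weights.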